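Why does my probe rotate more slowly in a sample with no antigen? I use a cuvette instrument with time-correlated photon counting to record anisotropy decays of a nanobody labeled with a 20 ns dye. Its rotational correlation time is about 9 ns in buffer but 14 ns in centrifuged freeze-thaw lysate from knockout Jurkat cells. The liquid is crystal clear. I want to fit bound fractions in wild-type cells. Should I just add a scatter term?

**Best answer:** Test for dissolved DNA and RNA before changing the model. Scatter appears mainly around the excitation pulse, whereas a longer correlation time suggests slower tumbling. Nucleic acids survive centrifugation and may cause that by increasing viscosity or binding a cationic dye. Photon counting senses this just as a plate reader does, and your fit could count the slowed probe as bound.

Prepare lysate in PBS with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors without EDTA. Treat it with a nuclease that cuts both DNA and RNA, such as Benzonase. For 50 million cells per mL, start at 37 °C for 90 minutes, then spin at 20,000 × g for 20 minutes at 4 °C.

Record decays in buffer, treated knockout lysate and a portion incubated without enzyme. Extend treatment until the correlation time stops shortening. The mechanism is unsettled, so describe any change simply as nuclease-sensitive. For whatever remains, check probe-free lysate and then nonspecific binding. Prepare wild-type samples identically, and blot them to confirm that the antigen stays intact and soluble.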